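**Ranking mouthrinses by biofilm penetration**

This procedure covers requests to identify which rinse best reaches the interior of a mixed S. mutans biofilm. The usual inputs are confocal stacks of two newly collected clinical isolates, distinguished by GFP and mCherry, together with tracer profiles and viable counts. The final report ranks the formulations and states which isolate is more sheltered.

1. Prepare green and red versions of each isolate before ranking anything. A construct may clump only one isolate, creating shelter that its parent lacks.
2. Image the four versions and both parents as separate, identically counterstained biofilms, because viable counts can miss structural changes.
3. Test rinses only on pairs that retain parental coverage, thickness and aggregate size. Exclude existing data from altered strains, since averaging preserves their bias.
4. Repeat this check for every new isolate, because the effect is too poorly documented to predict.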